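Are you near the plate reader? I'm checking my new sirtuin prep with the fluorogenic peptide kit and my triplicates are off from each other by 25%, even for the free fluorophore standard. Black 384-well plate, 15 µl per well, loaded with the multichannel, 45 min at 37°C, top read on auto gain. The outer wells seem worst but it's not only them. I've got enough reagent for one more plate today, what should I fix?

I'm not, but scatter in the free standard points to pipetting or bubbles, with evaporation worsening the edges.

Go to 25 to 30 µl if reagent allows. Premix each triplicate in one tube, reverse pipette with firmly seated tips, and avoid transfers under 5 µl. Fill the outer two rows and columns with water, seal during incubation, and spin for a minute before incubating and reading.

First, test spare standard diluted in assay buffer, reading immediately and after 45 minutes. Immediate scatter suggests loading or optics, while growing scatter suggests evaporation. If it starts out bad, check the plate definition and read height, then try a single-channel pipette. Fix the gain with your top standard near 80% of maximum, and commit the kit once variation is below 10%.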